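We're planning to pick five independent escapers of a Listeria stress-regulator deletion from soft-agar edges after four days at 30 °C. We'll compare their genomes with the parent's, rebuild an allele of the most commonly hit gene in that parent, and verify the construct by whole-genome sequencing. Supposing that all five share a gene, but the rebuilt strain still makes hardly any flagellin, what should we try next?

Most people would blame a faulty construct, but your genome check would already have addressed that. Think instead about how the isolates are chosen: they must outrun their neighbours, which may reward more than just being cured. When a screen keeps rewarding performance, one lineage can collect both a cure and an enhancement that would benefit anybody. The enhancement may be the more repeatable of the two, if there are many different ways to be cured.

For you, the cure restores flagellin, while the enhancement would help cells that have flagella to travel through agar. You might have rebuilt only the second, and discarded the real suppressors because each appeared once.

Five hits out of five can reflect adaptation to the assay. Motile wild-type Listeria can pick up changes in the switch gene fliM within days in soft agar, although the evidence is limited. So next, run at least two independent wild-type colonies with identical medium, temperature, lighting and timing. Purify their edges and sequence them alongside their unselected parent. If your gene changes there too, at any position, it is probably a general adaptation.

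Then return to the changes found only in escapers, including large deletions, and look for different genes in one pathway. If your deletion overactivates the stress response, favour broken activators. Rebuild one alone and with the shared allele, test for flagellin, and score spreading early, before fresh suppressors arise.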